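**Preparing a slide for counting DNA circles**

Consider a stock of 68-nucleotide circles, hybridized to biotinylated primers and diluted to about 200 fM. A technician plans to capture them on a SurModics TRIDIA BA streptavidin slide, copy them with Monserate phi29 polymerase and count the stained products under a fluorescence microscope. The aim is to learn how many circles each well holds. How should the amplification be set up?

Cover the captured circles with 40 µl of phi29 buffer containing 15% PEG 4000, 0.25 mM dNTPs and 8 units of polymerase, and incubate at 37 °C for two hours.

The PEG matters most. Without it, products on this surface can spread into faint, uneven forms with several intensity peaks, so one circle may register as no spot or as several. With it, spots are more numerous, brighter and rounder, and detection of captured circles is nearly complete. The reason is unsettled. PEG may lessen sticking to the surface, or crowding may condense the DNA or help the enzyme bind. Compaction oligonucleotides also make products smaller, but they can give far fewer spots and should be left out.

The count reflects captured circles, and about half of the input is lost at capture. Estimate the number bound by subtracting unbound circles from input, using digital PCR across the ligation junction. Compare this with total spots over several dilutions, and report spots as circles once the two agree.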